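A microscopist naturally assumes that a tag shared by mutant and normal proteins cancels out. But GFP can make an overproduced mutant kinase collect at ciliary tips while the normal fusion doesn't, possibly because GFP clings to itself where concentrated. An unrelated tag removes the difference.

Pharmacologists can be misled too. Hang a large purification tag on the A2A receptor's inner tail, and it binds antagonist normally but needs far more agonist to signal, probably through obstructed coupling. Both times, the tag's effect passes for biology.

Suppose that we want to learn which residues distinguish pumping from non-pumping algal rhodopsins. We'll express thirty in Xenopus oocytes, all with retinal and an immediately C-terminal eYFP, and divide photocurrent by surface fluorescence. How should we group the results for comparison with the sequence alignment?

One attachment sits on many carriers, and it needn't disturb them equally. As with the kinases, uniform tagging won't cancel out, and like antagonist binding, fluorescence can survive lost function. Our supposed pumping residues might merely mark tolerance of eYFP.

So use three groups: active, undetermined and independently shown inactive. Direct C-terminal tags, even little epitopes, can abolish photocurrent, though we know this from essentially one pump. Every silent fusion starts as undetermined. Retest it untagged, and also with an N-terminal targeting leader for delivery plus the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. If both stay silent, withhold it from the analysis pending another assay of untagged protein.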